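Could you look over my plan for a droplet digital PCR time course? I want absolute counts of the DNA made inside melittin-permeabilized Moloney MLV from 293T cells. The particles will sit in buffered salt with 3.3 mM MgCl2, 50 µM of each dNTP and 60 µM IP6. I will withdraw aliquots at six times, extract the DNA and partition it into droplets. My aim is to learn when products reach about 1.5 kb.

Add 6.7 mM pH-matched ATP to the incubation before you collect anything. Your recipe looks complete because dNTPs are the only nucleotide substrates required, but these particles also need millimolar ribonucleotides to make DNA efficiently in that buffer. Without them, the 1.5 kb products you want to time will barely form, and digital counting cannot make up for that.

You could use 6.7 mM CTP with equal success. The same amount of GTP or UTP will stabilize cores without restoring synthesis. Leave IP6 at 60 µM, within the useful range of 40–80 µM, since going past 160 µM strongly suppresses the reaction once ribonucleotides are present.

Draw all six aliquots from one supplemented reaction, and sample a parallel tube lacking dNTPs. Stop and extract each aliquot promptly, correct the counts for dilution, and subtract the parallel tube's counts. Your droplet PCR mix needs no change.

Run the time course with ATP present from the start, and read the arrival of long DNA from those corrected counts.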